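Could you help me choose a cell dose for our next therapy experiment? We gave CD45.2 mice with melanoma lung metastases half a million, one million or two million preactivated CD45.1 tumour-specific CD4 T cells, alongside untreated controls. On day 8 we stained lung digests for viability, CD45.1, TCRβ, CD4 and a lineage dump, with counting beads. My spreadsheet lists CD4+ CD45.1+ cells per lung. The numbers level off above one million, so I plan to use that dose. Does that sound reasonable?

Each number in your spreadsheet arises from donors accumulating in the lung and also displaying CD4 at harvest. Within a week, activated tumour-specific cells can yield a large CD4-negative population that kills better but co-produces cytokines less often. Your plateau could therefore reflect a changing CD4-negative share, so recount before choosing.

1. Gate live singlets, then all CD45.1+ events, placing the boundary with your untreated tumour-bearing mice.
2. Convert these events to donors per lung using the beads.
3. Only now divide them by CD4. Check that the negative cells are TCRβ-positive and dump-negative.
4. Plot total donors and both subsets against dose, mouse by mouse.

If f is the CD4-negative fraction, the total is your old count divided by (1 − f). Avoid applying one correction to every group, because f may differ between them.

If total donors still level off, one million is a reasonable dose for maximising accumulation. If they keep rising, retain the higher dose as a candidate. Confirm either choice against tumour burden, since counts alone do not establish benefit.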